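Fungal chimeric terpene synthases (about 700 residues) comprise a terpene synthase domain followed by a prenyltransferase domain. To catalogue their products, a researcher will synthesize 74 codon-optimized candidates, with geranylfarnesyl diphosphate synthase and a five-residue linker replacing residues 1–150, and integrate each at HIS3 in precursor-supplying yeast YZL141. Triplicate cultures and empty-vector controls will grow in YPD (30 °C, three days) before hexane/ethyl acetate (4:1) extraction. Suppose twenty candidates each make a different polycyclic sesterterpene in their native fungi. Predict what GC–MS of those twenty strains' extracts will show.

The extracts will almost certainly lack the twenty polycyclic sesterterpenes. Expect similar profiles throughout, comprising yeast background and probably acyclic geranylfarnesol or related derivatives above control levels.

Fusion alone is often tolerated, but this fusion deletes residues 1–150, nearly half of the N-terminal terpene synthase domain. That stretch normally includes active-site helices and the DDXXD motif, at roughly residue 100, which binds the magnesium needed to initiate cyclization. The cyclases will therefore be inactive. The added synthase can still make geranylfarnesyl diphosphate, which yeast phosphatases will hydrolyse to the linear alcohol. To recover the native products, express the full-length enzymes, with the extra synthase coexpressed or fused without the deletion.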